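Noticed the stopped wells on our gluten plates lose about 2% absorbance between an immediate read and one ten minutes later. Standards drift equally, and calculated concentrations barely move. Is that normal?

Yes, that's normal. Assuming yours is the usual TMB substrate with an acid stop, the yellow product fades slowly, and 2% in ten minutes is unremarkable. Because standards and samples lose the same proportion, the curve compensates, which is why your concentrations barely move. There's no need to repeat anything.

A few habits will keep it that way:

- Read at a consistent time, say within five minutes of stopping, and always inside the window in the kit insert, commonly 10 to 30 minutes.
- Add stop solution in the same order and at the same pace as the substrate, so every well develops for equally long.
- Mix briefly before reading, since a green tinge means the acid hasn't fully mixed in.
- Calculate samples against standards from the same read. If you reread because of a bubble, reread the whole plate.

It would only deserve attention if the fading became much faster, varied across the plate or pushed your controls out of range. In that case, look for dark precipitate in the strongest wells, which indicates overdevelopment, and check that the stop solution is the right one and the full volume is going in.

If you have both reads saved, file them with the method records as evidence that a ten-minute delay doesn't affect your results.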